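Anyone culturing cells would assume that fresh medium with solvent is a harmless control. In Chlamydia-infected cells, however, refeeding partly suppresses the histone marks that infection induces, possibly by resupplying enzymes that erase them. A test drug then has less left to suppress.

Pharmacologists place similar trust in PIR3.5, an inactive relative of a kinase inhibitor. For unexplained reasons it kills some leukemia lines better than the inhibitor does, exaggerating the apparent nonspecific toxicity. Both controls imitate the treatment and so diminish it by comparison.

Exercise.

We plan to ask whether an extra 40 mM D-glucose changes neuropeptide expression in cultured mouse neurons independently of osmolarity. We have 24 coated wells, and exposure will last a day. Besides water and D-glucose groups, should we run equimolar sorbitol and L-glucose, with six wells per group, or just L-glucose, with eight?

Solution. The second design trusts L-glucose as others trust PIR3.5. Although not metabolized, it has glucose's reactivity and might, like refeeding, deliver part of the effect. That part would be wrongly assigned to osmolarity. This is only a suspicion in mouse neurons, but in C. elegans both glucoses at 40 mM lower a neuronal insulin reporter, and sorbitol does not.

Choose the first design, because extra wells cannot make L-glucose a sufficient osmotic control. Retain it to test metabolism, run 40 mM sorbitol on the same plate, and test each glucose directly against sorbitol. Matching glucose effects suggest osmolarity only when sorbitol shares them. If sorbitol is ambiguous, add a chemically unrelated osmolyte.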